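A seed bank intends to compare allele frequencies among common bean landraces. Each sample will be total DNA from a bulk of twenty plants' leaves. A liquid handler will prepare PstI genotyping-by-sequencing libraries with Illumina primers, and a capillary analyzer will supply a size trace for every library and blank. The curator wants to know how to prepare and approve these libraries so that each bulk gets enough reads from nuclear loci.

**1. Suppose the bean traces have a dominant peak near 90 bp, while the no-template and adapter-only controls lack it. Why would reducing the adapters be a poor first move?**

The peak depends on the sample DNA. In common bean PstI libraries, mitochondrial DNA from total leaf extracts can yield a product of this size that passes for dimer. Bulking leaves and automating the pipetting do nothing to remove that template, and neither does changing the adapter dose. Adapter titration would be appropriate if the no-template PCR were clean and both adapter-only and lambda libraries matched the peak in size and height.

**2. How should the seed bank prepare these samples instead?**

The work starts before the DNA reaches the robot. Suspend a portion of each well-mixed, ground bulk in 800 μl of buffer containing 100 mM Tris-HCl (pH 8), 50 mM NaCl, 0.5% Triton X-100 and 1% β-mercaptoethanol. The detergent is included to free organelle DNA. Centrifuge at 200 g for 10 minutes, remove the liquid and purify DNA from the pellet.

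Next, combine annealing and extension at 72°C, with primers long enough to bind at that temperature. Denature for 2 minutes at 95°C, cycle 24 times between 20 seconds at 95°C and 20 seconds at 72°C, and finish with 5 minutes at 72°C.

Finally, inspect the new traces for the peak and isolate the pool's 200 to 500 bp fraction on 2.5% agarose.

**3. Would losing the peak reveal how it formed?**

It would not. Partial annealing of primers to mitochondrial DNA is the favored explanation. A short, adapter-ligated mitochondrial fragment is also possible, though the product's small size counts against it. Depletion and size selection are sensible in either case, so the curator should adopt all three steps without waiting to resolve the mechanism.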